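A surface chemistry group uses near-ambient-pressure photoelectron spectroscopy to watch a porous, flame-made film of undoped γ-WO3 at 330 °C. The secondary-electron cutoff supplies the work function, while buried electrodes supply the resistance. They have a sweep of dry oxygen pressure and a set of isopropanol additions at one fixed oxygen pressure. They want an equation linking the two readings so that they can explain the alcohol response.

However work function is measured, its change is

Δφ = qΔVs + Δχ + Δ(Ec − EF),

the sum of band bending, electron affinity and bulk terms. Transport across depleted grain contacts gives ln(R/R₀) = qΔVs/(m₀kT), where R₀ is the baseline resistance and m₀ is near one. For an unchanged bulk, substitution yields

Δφ = m₀kT·ln(R/R₀) + Δχ.

An oxygen sweep thus reveals m₀ only if oxygen leaves χ alone. Oxygen adsorbed as molecules could instead alter surface dipoles. That is an unproven explanation for why this kind of WO3 can show a non-monotonic relation between R and φ. Use the sweep as a reference only if both increase reversibly with pressure and ln R is linear in φ. Otherwise, leave it unfitted.

Now fix oxygen and vary isopropanol. If any affinity change is proportional to band bending, Δχ = a·qΔVs, then

ln(R/R₀) = Δφ/(mkT), with m = m₀(1 + a).

The alcohol data can therefore be straight even when the oxygen data double back. Regress ln(R/R₀) on Δφ in eV and calculate m = 1/(0.052 × slope). Base the interpretation on this value. A result near one fits depletion control, although it cannot separate m₀ from a.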